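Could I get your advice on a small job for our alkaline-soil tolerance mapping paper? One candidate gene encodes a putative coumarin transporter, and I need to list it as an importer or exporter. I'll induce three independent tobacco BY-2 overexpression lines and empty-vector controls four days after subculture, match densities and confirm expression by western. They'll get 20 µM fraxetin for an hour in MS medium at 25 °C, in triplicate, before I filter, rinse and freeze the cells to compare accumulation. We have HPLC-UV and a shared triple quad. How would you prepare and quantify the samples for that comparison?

The usual preparation would be a methanol extract, quantified against a fraxetin standard. That works if the compound stays unchanged inside the cell, and tobacco cells are very good at glucosylating hydroxycoumarins and storing the products in the vacuole. Within an hour, much of your fraxetin could be fraxin or a related glucoside. Free fraxetin might then be a small remainder that reflects metabolism more than transport, leaving a real importer looking inactive. You need the free and conjugated pools together.

Fraxetin can also react with iron and oxidise in MS medium. However, the medium is mildly acidic, exposure is short and all lines share it, so I would not redesign the incubation. Surface carryover should similarly be modest and comparable after identical rinses at matched densities.

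As for the instrument, BY-2 cells make their own scopoletin and scopolin, which absorb in the same region. A reversed-phase gradient should separate scopoletin from fraxetin, and feeding at 20 µM should give enough signal from a few hundred milligrams of cells. The triple quad is therefore unnecessary, and monitoring only fraxetin on it would miss the same conjugates.

I would grind weighed frozen cells in 80% methanol with 4-methylumbelliferone as an internal standard, clarify, and evaporate the solvent. Redissolve in acetate buffer at pH 5 with a little ascorbate, digest with β-glucosidase at 37 °C, then stop with methanol and spin. Run this on C18 with acidified water and acetonitrile, detect near 340 nm, and report total fraxetin per gram of cells, treating the independent lines as your replicates. As the one check, process unfed cell extract with and without a fraxin spike, which tests hydrolysis, recovery and background together.

Consistently higher totals than empty vector would support listing it as a putative importer, and lower totals as a putative exporter. I cannot predict the exact conjugated fraction, but I think it very likely large enough to justify digesting every sample.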